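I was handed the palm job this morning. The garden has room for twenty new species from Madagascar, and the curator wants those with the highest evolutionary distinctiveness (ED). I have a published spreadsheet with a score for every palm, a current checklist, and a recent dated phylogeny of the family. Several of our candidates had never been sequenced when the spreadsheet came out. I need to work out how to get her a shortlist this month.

Ordinarily I would sort the column and take twenty, but that treats scores imputed for unsequenced palms as equal to scores calculated from branches. The calculated ones may be fine despite gaps in the tree. The others depend on the recipe: genus or family means tend to be about 40% high, while sharing out relatives' ED comes in a third to a half low. Even a hybrid that averages out can misjudge species that are really missing.

So first I'll label each score's origin, including the low ones. Then I'll fix the new tree's molecular topology, constrain absent palms to their genera, and sample complete dated trees. On each, ED = Σ(L/n) from root to tip, with L the branch length and n its number of descendant species. I'll rank by median, only then filter to Madagascar, and note how often each palm makes the twenty.

Findings on these biases are mixed, and palms may differ. I'll check the median log(old/new) for each kind of score before telling the curator which were off.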